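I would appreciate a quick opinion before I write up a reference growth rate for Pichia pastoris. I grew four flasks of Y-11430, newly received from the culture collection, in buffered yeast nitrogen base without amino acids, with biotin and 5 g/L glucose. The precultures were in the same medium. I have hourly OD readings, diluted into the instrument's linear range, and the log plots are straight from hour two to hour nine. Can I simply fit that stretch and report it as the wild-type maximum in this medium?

Yes, go ahead. Medium lacking amino acids is a concern with X-33, which is sold as wild type but has defective His4 (C557G) and over 70 other mutations from GS115. That strain needs histidine in preculture and culture to reach its maximum. Yours is Y-11430 (CBS7435), the unmutagenized ancestor, so it needs no supplement and is the proper reference. Fit ln(OD) against time from hour two to hour nine for each flask, then report the mean slope and standard deviation with the strain, medium and temperature.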